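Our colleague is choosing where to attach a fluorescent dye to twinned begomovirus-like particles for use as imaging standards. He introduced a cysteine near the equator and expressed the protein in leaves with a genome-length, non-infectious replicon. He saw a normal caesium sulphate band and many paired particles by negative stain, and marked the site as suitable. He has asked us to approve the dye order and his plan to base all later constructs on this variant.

Approval should wait, because the plan depends on the variant making fused capsids, and neither observation establishes that. With full-length DNA, a protein that cannot form the geminate interface can still produce many "doubles". These are two separate isometric shells, probably linked by DNA. They band normally because density mainly reflects the ratio of protein to DNA. They also appear to come apart readily, which would make them poor standards.

The most useful thing he can do is examine the middle of each pair. A geminate has a straight dividing line running across its entire width. A double shows two rounded outlines and lacks that line. We recommend the following work.

First, he should prepare variant and wild type in the same expression system, with replicons that express no coat protein, and handle them identically. Virions from a natural infection would be an unfair benchmark, since separately expressed wild type makes doubles and singles too.

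Second, he should set his criteria on wild-type images and score coded micrographs for geminates (G), doubles (D) and singles (I), listing ambiguous particles separately. He should report G/(G + D + I) and G/(G + D). If none of n particles is geminate, the approximate 95% upper limit is 3/n.

Third, he should check doubtful junctions by comparing two-dimensional class averages with a known geminate structure, especially as this counting scheme has not been validated. Confirmation in three dimensions may need cryo-EM, because elongated particles usually lie flat in stain.

Finally, he should test both proteins with half-length DNA. Wild type should give very roughly three singles for every two geminates. If it does, a variant giving only singles is suspect.

If true geminates occur at the control's frequency, he can order the dye. If only the control makes them, he needs another attachment site. Meanwhile, his record should say "paired particles".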